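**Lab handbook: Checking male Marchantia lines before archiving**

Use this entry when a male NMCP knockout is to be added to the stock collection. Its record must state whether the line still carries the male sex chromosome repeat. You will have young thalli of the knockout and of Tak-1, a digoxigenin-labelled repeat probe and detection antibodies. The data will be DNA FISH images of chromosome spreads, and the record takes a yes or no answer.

Follow the standard spread protocol. This repeat's signal does disappear in the knockout when nuclei are sorted from thalli fixed in routine formaldehyde, and comparing its interphase position or compaction with wild type calls for 0.1% formaldehyde in both. The stock record, however, asks only about presence, and it uses spreads fixed in ethanol and acetic acid. That preparation detects the repeat in the mutant.

1. Collect young thalli from the knockout and Tak-1. The wild-type male carries the target, so it shows whether the probe and antibodies are working.
2. Fix both in fresh 3:1 ethanol and acetic acid at 4°C for 30 minutes. The same treatment suits both genotypes, so no adjustment is needed for the knockout.
3. Prepare spreads as usual, and choose slides with well-separated material and little cytoplasm. Debris raises background and makes scoring harder.
4. Denature, hybridize and wash the slides in one batch, so that the control reflects the treatment the knockout received. Include a slide without probe to reveal background from the detection reagents.
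5. Detect the digoxigenin with antibodies and counterstain with DAPI. The counterstain lets you verify that each signal lies on chromatin.
6. Examine Tak-1 first, then image the other slides with the same settings. If Tak-1 is blank, repeat the run, since a failed control leaves a blank knockout uninterpretable.
7. Score the knockout for clear signal above the no-probe background. Such a signal confirms that the target is present. It does not show where the locus sits in an intact interphase nucleus, so leave position out of the record.

When the controls behave and the knockout spreads show signal, enter "repeat retained" and archive the line.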